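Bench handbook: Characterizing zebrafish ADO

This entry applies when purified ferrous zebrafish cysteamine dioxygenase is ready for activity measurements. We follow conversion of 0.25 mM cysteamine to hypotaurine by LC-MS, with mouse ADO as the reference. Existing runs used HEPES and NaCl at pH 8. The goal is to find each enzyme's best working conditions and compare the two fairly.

1. Assay both enzymes in 0, 40 and 55% glycerol by volume, with enzyme-free controls. Mouse ADO becomes about seven times more efficient at 55%, apparently through productive bidentate cysteamine binding. Plain buffer or a little glycerol misses this.
2. Treat the zebrafish response as unknown until measured, because the limited evidence covers only mouse ADO.
3. Exclude sucrose, PEG-200 and BSA, because they inhibit the mouse enzyme.
4. Aerate gently, dilute samples and calibrate each condition, because glycerol affects oxygen transfer and ionization.
5. Compare species at identical glycerol levels, or solvent effects will resemble species differences.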